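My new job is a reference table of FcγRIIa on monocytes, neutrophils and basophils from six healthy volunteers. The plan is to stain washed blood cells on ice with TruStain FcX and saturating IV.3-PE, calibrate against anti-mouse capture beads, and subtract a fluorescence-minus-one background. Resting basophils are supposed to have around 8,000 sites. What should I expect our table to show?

One antibody, used in excess, is being trusted across cells with very different mixtures of related receptors. A binder's preference is only relative. Once its best sites are full, adding more recruits its second choice, and the error follows the ratio of the two on each cell.

For IV.3 the second choice is FcγRIIb. Monocytes and neutrophils have far more IIa than IIb, so those rows should be about right. Basophils have something like 95,000 IIb sites. If a tenth were bound, purely for illustration, I'd read 17,500 and might blame our volunteers. Two sensible rows would make the third look trustworthy, and a background tube containing no IV.3 couldn't expose it.

So I expect the basophil figure may run high, because saturating IV.3 can stain IIb too. Dilution would just undercount IIa. I'll keep the FcX, which can be used without spoiling detection, but it won't fix this. After it, every measurement tube gets 10 µg/mL unlabelled 2B6, the aglycosylated N297Q anti-IIb antibody, for about 15 minutes on ice with azide. Then IV.3 goes straight in for 20 minutes.

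Experience elsewhere is mixed, so I'll measure our own inflation with unblocked companions. Blocking should remove nearly all B-cell staining and spare the monocytes.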